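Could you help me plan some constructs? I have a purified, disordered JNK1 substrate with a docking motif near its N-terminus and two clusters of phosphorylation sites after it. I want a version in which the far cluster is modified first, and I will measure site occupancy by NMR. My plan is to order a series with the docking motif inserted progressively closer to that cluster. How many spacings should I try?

A site's phosphorylation rate can reflect both its local sequence and its position, and one construct cannot separate the two. In purified c-JUN, sequence dominates downstream of the docking motif, and bringing the motif closer to the slow sites does not speed them up. Your whole series could therefore give the same order.

Labs disagree on how sequence and position balance, and the c-JUN behaviour may not carry over to your protein, so begin with just two constructs. Keep the original, and make one in which the clusters trade places, each carrying its flanking residues. Leave every site on the C-terminal side of the motif, since c-JUN sites on the N-terminal side are strongly suppressed.

Run both with identical JNK1, substrate and ATP concentrations, and record when each site reaches half occupancy.

If the same cluster leads in its new location, design by moving whole segments. If the lead stays with the location, order your spacing series. If the outcome falls between these, vary segments and spacing together.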